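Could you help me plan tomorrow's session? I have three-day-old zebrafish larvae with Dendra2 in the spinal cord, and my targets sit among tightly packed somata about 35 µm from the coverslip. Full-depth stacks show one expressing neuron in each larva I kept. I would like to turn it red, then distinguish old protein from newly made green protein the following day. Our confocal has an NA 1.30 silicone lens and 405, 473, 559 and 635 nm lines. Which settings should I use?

A red signal appears wherever converting light meets green Dendra2. A 405 nm beam converts along its entire cone, so in densely labeled tissue it marks cells above and below the focus. That is when you would use primed conversion, scanning weak 473 nm light together with about 500 times more 635 nm light to restrict the depth of the mark.

Your larvae each have one expressing neuron. The surrounding somata contain nothing to convert, however closely they are packed, so use ordinary 405 nm conversion. Its long reach even helps you cover the whole soma.

1. Anesthetize each larva and mount it in low-melting agarose, with the neuron toward the coverslip.
2. Collect green and red baseline stacks, using gentle 473 nm and 559 nm excitation. Choose detector settings that leave room for a bright red signal.
3. Focus on the middle of the soma and draw a region covering it.
4. Apply a short scan at low 405 nm power, and then look at both channels.
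5. Continue in brief bouts until red stops rising and little green remains. Pause between bouts so that unconverted protein can return from nearby neurites. Work out the dose in a spare larva, since too much violet light bleaches protein and harms cells.
6. Take another pair of stacks immediately. Record the remaining green, including any in the neurites, so that you do not later count it as new protein.
7. Release the larvae into separate wells and keep them in the dark to avoid stray conversion.
8. Image them the next day with identical settings and similar mounting. Check that each neuron looks healthy, and subtract background from both channels.

The red signal reports surviving old protein. An increase in total green over the value just after conversion reflects protein that has been made or has matured since then.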